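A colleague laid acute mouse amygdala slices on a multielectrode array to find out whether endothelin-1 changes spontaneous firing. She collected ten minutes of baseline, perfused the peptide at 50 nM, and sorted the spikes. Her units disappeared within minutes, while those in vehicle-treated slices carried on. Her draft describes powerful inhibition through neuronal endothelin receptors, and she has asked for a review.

Units can vanish this way because slices retain contractile vessels. At 1 nM or more, endothelin-1 constricts them, probably pulling neurons away from the electrodes. The silence therefore does not establish neuronal signaling, and vehicle, which constricts nothing, cannot settle the matter.

She should repeat on fresh slices at about 200 pM, imaging a large nearby vessel and lowering the dose if it narrows or the tissue shifts. That check matters because the limit rests on sparse evidence. Expect recordings that last over 30 minutes, with firing only partly reduced.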